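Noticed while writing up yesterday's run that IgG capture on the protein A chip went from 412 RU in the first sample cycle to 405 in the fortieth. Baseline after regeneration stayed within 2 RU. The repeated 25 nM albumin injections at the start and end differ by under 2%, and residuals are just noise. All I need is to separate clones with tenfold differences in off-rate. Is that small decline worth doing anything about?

No, that decline needs no action. Seven RU out of 412 is 1.7% over forty cycles, which is normal for a protein A surface. Your baseline shows that regeneration is working, the repeated albumin injections show that the assay responds the same at both ends of the run, and the residuals give no reason to doubt the fits.

It also won't affect your ranking. Capture level sets the size of the binding response, whereas the off-rate comes from how quickly that response decays as a fraction of itself. A curve that is 1.7% smaller gives the same kd, and you are looking for tenfold differences.

Keep the analysis as it is and carry on using the chip. For the writeup, you could say: "IgG capture decreased by 1.7% over 40 cycles, and replicate 25 nM albumin injections at the start and end of the run agreed within 2%."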